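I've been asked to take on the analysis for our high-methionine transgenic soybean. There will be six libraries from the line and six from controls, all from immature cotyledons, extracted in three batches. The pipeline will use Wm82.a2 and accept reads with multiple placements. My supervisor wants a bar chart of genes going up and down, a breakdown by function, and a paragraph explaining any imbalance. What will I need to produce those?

I can't explain the heights of those bars until I know what is in them. This annotation treats dozens of ribosomal DNA segments as genes, and with our mapping settings they can land on the list together, nearly all pointing the same way. They could be a quarter to a third of my down bar. Filtering on significance, fold change, abundance or splice variants won't clear them out.

My first job, then, is to pull the sequence of each hit and search it against known nuclear and organellar rRNAs. I'll read the borderline alignments individually. Ribosomal protein genes get a bin of their own, because they are real mRNAs and may go up while the rDNA models go down.

Next I'll count the up and down hits with the rDNA models included, and again with them left out. If there are no matches, I can go straight to the usual figures.

If there are matches, they likely reflect one rRNA difference repeated across many models. For each of the twelve libraries I'll calculate:

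rRNA fraction = rRNA-matching reads / total reads

Each read counts once, however many places it aligns. I'll plot the fractions by group and batch and look into any stray sample. If they track batches within a group, that points to handling. If they track the transgene, the cause could be extraction or a true change in making or processing rRNA. I'd then request an independent assay on fresh RNA from both groups, extracted side by side with neither poly(A) selection nor rRNA depletion.

With uneven fractions, I'll first try deleting the rDNA rows, normalizing again and retesting. That gets them off the list, although any gain for the other genes is unproven.

My supervisor will get bars with the rDNA portion shaded and both totals printed. I'll build the functional breakdown and the paragraph on imbalance from the unshaded portion.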